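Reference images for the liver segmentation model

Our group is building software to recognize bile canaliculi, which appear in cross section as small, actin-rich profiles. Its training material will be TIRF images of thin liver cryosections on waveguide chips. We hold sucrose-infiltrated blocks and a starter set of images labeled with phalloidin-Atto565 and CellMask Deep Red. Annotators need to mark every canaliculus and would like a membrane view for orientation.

1. Assign phalloidin and CellMask to consecutive sections on different chips, with no shared liquid. Together they leave bright deposits of actin label, which annotators could teach the model to call canaliculi. The pairing is responsible, and Atto647N offers no escape.
2. Wash in PBS three times for 10 minutes at 37 °C, because leftover sucrose-methylcellulose masks binding sites.
3. Apply phalloidin (about 1:100) or CellMask (1:2,000) in PBS for 15 minutes at room temperature. Two 5-minute washes remove free dye.
4. Give both sections Sytox Green (1:500, 10 minutes), wash twice and mount. Nuclei let annotators match regions, although fine outlines cannot be transferred between sections.
5. Bleach the membrane chip through the waveguide until its background stops falling, since CellMask also coats the chip.
6. Train on phalloidin-only images with clean bare waveguide. In the starter set, flag and exclude scattered dense spots as probable co-staining artifacts.
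7. Compare single and combined staining at matched settings, because support for this precaution is only qualitative. Spots without CellMask need another explanation.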